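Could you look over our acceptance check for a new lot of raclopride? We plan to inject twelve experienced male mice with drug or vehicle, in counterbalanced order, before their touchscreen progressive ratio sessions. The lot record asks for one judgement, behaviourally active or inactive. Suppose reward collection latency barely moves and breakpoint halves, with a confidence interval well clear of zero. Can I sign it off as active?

Yes. Trouble arises when breakpoint and latencies all look unchanged, because a dopamine antagonist can still be reducing activity. You would then need to analyse beam-break rates before calling it inactive, as you would before claiming that movement was unaffected.

In your scenario, breakpoint clearly falls, and that is enough to show that the drug acts. The record doesn't ask whether movement contributed. Calculate each mouse's change from vehicle, enter the mean and its confidence interval alongside the dose and delay, and sign the lot off as active.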